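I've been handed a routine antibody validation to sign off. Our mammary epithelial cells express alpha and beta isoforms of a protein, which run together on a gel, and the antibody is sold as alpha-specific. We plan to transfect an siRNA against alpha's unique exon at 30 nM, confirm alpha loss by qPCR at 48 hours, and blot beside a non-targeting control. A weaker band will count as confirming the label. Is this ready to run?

We're using one selective tool to certify another, which works only if the first changes nothing else that the second might detect. Selective binding doesn't guarantee that. Other products of the same gene can shift in response, possibly by compensation, though the cause isn't established.

Beta is exactly what the antibody might also detect. If beta drops alongside alpha, an antibody recognising both, or even beta alone, would give a weaker band and pass. If beta rises, a cross-reacting antibody might show little change, and I'd wrongly decide it doesn't see this protein at all.

So it isn't ready. An alpha-only siRNA can quite commonly send beta up or down, generally by less than alpha, and I can't tell which way for a given siRNA without measuring.

I'll use four siRNAs separately, with qPCR for alpha, beta and a shared region on each, across three transfections. I'll also add beta-directed siRNAs, profiled the same way since they may move alpha, and a pool against both. Allowing for protein lagging behind RNA, I'll accept the label only if the band follows measured alpha across these samples regardless of where beta lies.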